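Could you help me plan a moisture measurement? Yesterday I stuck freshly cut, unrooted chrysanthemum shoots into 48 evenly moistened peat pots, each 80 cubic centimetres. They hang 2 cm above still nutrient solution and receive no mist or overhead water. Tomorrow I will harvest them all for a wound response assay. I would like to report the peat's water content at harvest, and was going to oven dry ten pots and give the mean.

Your plan is suitable. Suspended pots need more elaborate sampling once roots have reached the solution, because three or more clinging together can wick across a 1–2 cm gap and hold some pots above 70% water while others dry. Your shoots will have been in peat for only two days, starting without roots, so nothing will span the gap. You can treat the pots as one population.

1. Choose ten pots at random from across the whole rack.
2. At harvest, remove each shoot, return any adhering peat to its pot, and weigh the sample immediately in a tared tin.
3. Dry at 105 °C to constant weight, cool in a desiccator, and weigh again.
4. Calculate percent water by volume as 100 × grams lost / 80.
5. Report the mean, standard deviation and number sampled, together with the gap and pot height.

State that the value applies to unrooted cuttings two days after sticking, so that readers know which stage it describes.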